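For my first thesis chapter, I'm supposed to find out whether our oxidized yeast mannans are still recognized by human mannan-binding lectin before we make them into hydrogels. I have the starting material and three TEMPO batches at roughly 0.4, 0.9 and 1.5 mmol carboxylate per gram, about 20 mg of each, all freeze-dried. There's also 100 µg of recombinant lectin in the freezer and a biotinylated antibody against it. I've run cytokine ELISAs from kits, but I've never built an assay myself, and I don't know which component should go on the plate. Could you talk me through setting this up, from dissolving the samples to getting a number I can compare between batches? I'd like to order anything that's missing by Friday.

Put unmodified mannan on the plate and let your samples compete for the lectin. Order high-binding plates, BSA, Tween 20, streptavidin-HRP, TMB and stop solution.

Dissolve samples overnight at 5 mg/mL in water. Coat with 10 µg/mL mannan in pH 9.6 carbonate overnight, then block with 1% BSA. Use Tris-buffered saline with 5 mM calcium chloride and 0.05% Tween thereafter, including washes, since binding needs calcium.

First titrate lectin from 2 µg/mL and choose a half-maximal concentration. Preincubate that for 30 minutes with fivefold sample dilutions from 500 µg/mL, then plate in duplicate for two hours. Detect with antibody, streptavidin-HRP and TMB, washing between steps. Include no-competitor and 10 mM EDTA controls.

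Fit four-parameter curves and divide the starting material's IC50 by each batch's, giving relative potency. Repeat with 30 and 100 mM calcium throughout, since oxidized mannan may regain some binding that 5 mM misses. Report the series, adding 1.2 mM if the hydrogels are for physiological use.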